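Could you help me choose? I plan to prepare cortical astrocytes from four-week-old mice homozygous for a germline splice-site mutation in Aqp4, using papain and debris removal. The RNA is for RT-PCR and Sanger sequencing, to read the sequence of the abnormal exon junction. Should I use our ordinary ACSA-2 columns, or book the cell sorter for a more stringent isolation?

Relying on one marker does invite other cell types in. A zebrafish pacemaker reporter, for instance, also lights up the heart's outer covering, which in certain mutants passes for pacemaker tissue. Your columns may well give only about 60% astrocytes and a third O4-positive oligodendroglia, probably through a shared antigen. People profiling astrocyte expression remove those cells first with anti-O4 beads.

To mislead you, though, the extra cells must change the thing being read, and you are reading a junction sequence. Every cell carries the same mutation, astrocytes supply abundant Aqp4 RNA, and your primers pick that transcript out. Dilution with oligodendroglial RNA cannot rewrite its bases.

Use the ordinary columns. Label with ACSA-2 beads for 15 minutes in the cold, select, extract the RNA and amplify across the junction.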